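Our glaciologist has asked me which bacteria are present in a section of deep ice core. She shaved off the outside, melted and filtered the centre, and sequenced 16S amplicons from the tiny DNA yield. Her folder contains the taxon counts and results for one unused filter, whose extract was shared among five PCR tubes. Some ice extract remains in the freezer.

A quick subtraction would present kit bacteria as glacier residents. Reagent templates averaging one copy or fewer per tube appear haphazardly, so the unused filter won't reveal them all.

If one contaminant dominates across her five blank reactions, I'll look up its share of the ice reads. Whatever beats that share stays, and whatever falls short of about 20% of it goes. Intermediate taxa earn a "likely" only when all five blanks lack them. Should no steady contaminant emerge, I'll amplify the frozen extract in replicate and believe only what recurs without a control explaining it.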